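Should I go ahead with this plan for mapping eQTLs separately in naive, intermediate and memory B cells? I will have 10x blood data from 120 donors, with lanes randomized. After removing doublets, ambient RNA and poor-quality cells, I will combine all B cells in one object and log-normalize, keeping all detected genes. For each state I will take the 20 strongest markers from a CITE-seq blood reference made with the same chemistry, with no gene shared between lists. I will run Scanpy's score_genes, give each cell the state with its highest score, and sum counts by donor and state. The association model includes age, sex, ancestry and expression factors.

Randomized lanes protect against batch confounding, and removing doublets and ambient RNA deals with the obvious sources of falsely intermediate cells. The reference matches your tissue and chemistry, so its markers should transfer, and summing by donor gives the right unit of replication. All of that could work, though, while the three pseudobulks contain the wrong cells, because taking the highest score assumes that the three scores share a scale.

They need not. The score_genes function subtracts the mean of expression-matched control genes from the mean of your markers, without calibrating one list against another. Naive markers such as IGHD and TCL1A are well detected and change sharply, whereas intermediate markers tend to be weaker and also expressed in memory cells, even when the lists share no genes. Keeping all detected genes adds another difficulty. Barely expressed genes fill most of the default 25 bins, leaving the top bin to span a wide range, so abundant markers can get poorly matched controls. Each list then has its own offset and spread. Every score could rank cells sensibly while the comparison between scores sends many intermediate cells to a neighboring state.

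The association results would not expose this. Shared eQTLs would still appear, but state-specific effects could be diluted or credited to the wrong state, and expression factors cannot restore the correct labels. Standardizing the scores would not settle it either, since the boundaries would then depend on how common each state is in your data.

Keep the design, but replace the highest-score rule with a classifier trained on the labeled CITE-seq B cells, such as multinomial logistic regression on RNA, which learns the boundaries directly. Before mapping, test it on held-out reference donors against their protein-supported labels. If it recovers all three states with good precision and recall, go ahead with three pseudobulks. If intermediate and memory cells remain heavily confused, merge them and map two states.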